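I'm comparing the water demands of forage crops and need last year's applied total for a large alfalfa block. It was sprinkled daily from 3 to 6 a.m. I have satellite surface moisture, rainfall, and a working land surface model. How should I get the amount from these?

Make every simulation deliver its water between 3 and 6 a.m., then fit the amount. Modeled soil can stay wetter overall under pulses than under an equal continuous supply, so matching the overpass hour alone is insufficient. A mere 0.01 cm³/cm³ shortfall can demand 20% more irrigation, and a continuous assumption could inflate your total by about half despite excellent correlation.

Reports vary on how widely this holds. Generate artificial observations from a known morning-watered total, fit them with each schedule, and see how far each seasonal sum misses.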